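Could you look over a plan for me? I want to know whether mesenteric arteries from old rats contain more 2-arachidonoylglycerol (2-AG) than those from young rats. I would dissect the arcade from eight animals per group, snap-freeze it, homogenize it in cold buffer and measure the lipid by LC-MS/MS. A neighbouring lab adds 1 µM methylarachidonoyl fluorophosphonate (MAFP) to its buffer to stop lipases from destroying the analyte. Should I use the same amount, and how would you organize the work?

Yes, use 1 µM. The concentration of MAFP becomes a concern when a living artery is contracted and its relaxation is the measurement. In rat mesenteric arteries contracted with phenylephrine, more than 30 nM may lower tone by itself, which could pass for a stronger response to 2-AG. For that work you would start at 30 nM for 40 minutes and compare inhibitor alone with vehicle. Your arteries will be frozen and homogenized, so they have no tone to lose, and micromolar inhibitor is appropriate for preserving their lipids.

I would proceed as follows.

1. Alternate young and old animals during collection, and keep the time from death to freezing short and consistent, because lipid levels can change after death.
2. Remove the surrounding fat in ice-cold buffer, since it would contribute lipids of its own. Blot, weigh and snap-freeze each sample.
3. Just before use, add 1 µL of 1 mM MAFP stock per mL of cold homogenization buffer to give 1 µM. Prepare enough for both age groups.
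4. Homogenize on ice directly in that buffer, so that the inhibitor is present as the tissue thaws. Set aside a small portion for a protein assay.
5. Add the same amount of deuterated 2-AG to each sample as an internal standard, and extract promptly into cold organic solvent.
6. Dry the extracts under nitrogen, redissolve them and run them in random order with blanks and a calibration series.
7. Integrate both 2-AG and 1-AG and report their sum, since 2-AG readily converts to its isomer during handling.
8. Divide by protein content and compare the age groups, counting each rat as one observation.

Go ahead with your neighbours' recipe, and put 1 µM MAFP in the buffer for every sample.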